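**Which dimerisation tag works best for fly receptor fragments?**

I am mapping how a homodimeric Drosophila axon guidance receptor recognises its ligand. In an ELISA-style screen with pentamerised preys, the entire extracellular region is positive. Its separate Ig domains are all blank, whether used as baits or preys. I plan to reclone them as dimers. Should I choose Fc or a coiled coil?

**Best answer:** You may need neither. Run your existing biotinylated domains by surface plasmon resonance first, including every blank one. Failing as both bait and prey does not exclude near-normal binding on a sensor surface, although that has only been documented for one receptor. Load matching molar amounts of each domain, the entire extracellular region and a tag-only control on streptavidin. Flow a concentration series of freshly gel-filtered ligand monomer, and look for specific saturation with a KD close to the parent's. Reclone only if everything fails and you have checked folding and oligomeric state.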